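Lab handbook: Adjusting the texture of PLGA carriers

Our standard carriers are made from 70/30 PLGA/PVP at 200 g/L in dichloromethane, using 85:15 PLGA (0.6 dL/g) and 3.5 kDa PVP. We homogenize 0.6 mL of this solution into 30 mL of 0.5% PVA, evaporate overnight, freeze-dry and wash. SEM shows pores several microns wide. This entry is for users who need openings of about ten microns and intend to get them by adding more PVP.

1. Confirm the oil-to-water ratio, because it can limit pore size. Pores stay fine near 1% v/v, below solvent saturation, and dwindle from about 3%. Our 0.6 mL in 30 mL is 2%, already inside the favorable 2–2.5% window, so go ahead with more PVP.
2. Move toward 40/60 PLGA/PVP at 200 g/L total, since extra porogen enlarges pores at this ratio.
3. Keep both liquid volumes unchanged so that the batch stays in the window.
4. Measure several washed particles by SEM, because one may be unrepresentative.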